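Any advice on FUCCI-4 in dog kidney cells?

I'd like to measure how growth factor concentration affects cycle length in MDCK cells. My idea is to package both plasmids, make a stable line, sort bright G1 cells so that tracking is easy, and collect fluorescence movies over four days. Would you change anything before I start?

I'd change two things. Delete H1-Maroon1 before packaging, since it may slow proliferation in stable U2OS lines and is cheap to remove for MDCK too. Stage your cells with Cdt1, SLBP and Geminin.

Also, don't pick G1 by brightness. In U2OS and MCF7, the cells brightest for both Cdt1 and SLBP carry quiescence or senescence markers, so that choice risks filling your movies with stalled cells. Gate them out in MDCK as well. At least 48 hours after splitting, collect cells with low Geminin, low Cdt1 and moderate SLBP.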